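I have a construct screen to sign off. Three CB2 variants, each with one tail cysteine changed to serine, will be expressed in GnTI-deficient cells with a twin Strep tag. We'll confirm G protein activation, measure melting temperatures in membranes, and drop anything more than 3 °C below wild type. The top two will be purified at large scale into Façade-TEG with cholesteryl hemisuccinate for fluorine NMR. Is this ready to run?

The elimination happens before the protein reaches the conditions in which it has to perform. A filter like that works only if the candidates keep their order afterwards, and they needn't, because different interactions hold a protein together in different settings.

Here the cutoff rewards stability in a bilayer, while the NMR tube demands stability in a micelle. It could admit a variant that dies during acquisition and discard the one we need. Since we'd never purify the rejects, we might decide that CB2 simply can't spare a tail cysteine.

Both errors are real possibilities with this receptor. A mutant lacking the palmitoylated helix 8 cysteine can pass in membranes and be severely unstable once purified. A nearby substitution can miss our cutoff by several degrees and be almost like wild type in detergent. Anchoring by palmitate might explain the first, though that's unproven.

I'll send the plan back with the cutoff deleted. Every functional variant gets a small purification beside wild type, with identical ligand and cholesteryl hemisuccinate. At about 20 ng per activation assay, that's affordable. We'll rank by activity retained at 40–42 °C, with a ramp of 1 °C per minute as a second comparison. We'll map palmitate by tandem mass spectrometry on unreduced digests, and scale up the best detergent performers that retain the acylated residue.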